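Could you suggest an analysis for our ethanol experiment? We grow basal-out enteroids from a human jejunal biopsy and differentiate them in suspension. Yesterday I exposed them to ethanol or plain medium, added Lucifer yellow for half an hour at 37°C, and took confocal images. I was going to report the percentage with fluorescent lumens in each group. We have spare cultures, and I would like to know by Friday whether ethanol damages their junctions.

Use those spare cultures, because that percentage could rank your healthiest group as the most damaged. Enteroids like yours can secrete Lucifer yellow into the lumen, probably using the efflux pump BCRP, and sound junctions keep it there. Your readout should be retention.

1. Confirm orientation with actin staining, and tally small, round, thin-walled enteroids separately.
2. Run an untreated loading time course. Findings vary between labs, so check that yours accumulate dye.
3. Preload both groups with 100 µM dye at 37°C to the plateau, roughly 30 minutes.
4. Track about 40 per group for 90 minutes with calcium present. Divide each lumen-to-bath ratio by its value when loading ended.
5. Add enough EDTA to exceed the medium's calcium and magnesium. After 30 minutes, previously sealed lumens should have faded toward bath intensity.

Pass enteroids that load, hold and release, setting the retention threshold between your untreated and EDTA populations. Call those that never load ambiguous. Since ethanol might alter transport, include a parallel sample with the BCRP inhibitor Ko143, plus a bath washout to expose leaks hidden by pumping.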